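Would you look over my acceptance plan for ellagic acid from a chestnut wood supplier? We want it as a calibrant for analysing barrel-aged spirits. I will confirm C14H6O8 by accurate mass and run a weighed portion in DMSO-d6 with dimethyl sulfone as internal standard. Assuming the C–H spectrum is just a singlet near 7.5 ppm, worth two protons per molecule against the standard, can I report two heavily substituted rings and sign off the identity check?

Yes, on that result you can. A sparse spectrum needs a second look when it holds fewer C–H protons than the formula demands once OH and COOH are set aside. That happens with salvianolic acid O in DMSO-d6: a ring proton and an oxymethine proton are absent, which can exaggerate the ring's substitution, and a few microlitres of D2O restore them as broad singlets.

Your two-proton integral settles the matter. Ellagic acid has four phenolic hydrogens and no COOH, so just two of its six hydrogens sit on carbon. Its two halves are equivalent by symmetry, and those protons resonate together. One singlet is the entire expected C–H spectrum.

Run the measurement as you normally would. Make sure the solid dissolves fully, allow a delay of at least five times the longest T1, and scale the integral to the six protons of dimethyl sulfone using the weighed molar ratio. Compare the shift with an authentic reference spectrum.

With those in agreement, skip the D2O, report one proton on each pentasubstituted ring and sign off the identity check.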